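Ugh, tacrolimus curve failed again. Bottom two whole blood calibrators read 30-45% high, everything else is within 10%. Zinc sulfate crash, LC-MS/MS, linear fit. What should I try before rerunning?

Check the weighting first. If the fit is unweighted, reprocess with 1/x², since small errors at the top can shift the intercept enough to cause exactly this. If calibrators then fall within 15% (20% at the LLOQ) and QCs pass, you have your fix, though changing a validated method needs documenting and verifying.

If it is already weighted, compare raw areas with a good run and check these in order:

- Carryover or contamination adds a little signal that matters most at the bottom. Inject an extracted blank and a zero, then the top calibrator and two solvent blanks. A fading peak calls for a stronger needle wash containing isopropanol. A peak in both extracts implicates the blood or reagents, while one only in the zero implicates the internal standard.
- The low calibrators may be mis-spiked. Suspect this if blanks are clean and an independent low QC has its usual area ratio, and remake them or open new vials.
- Low internal standard areas in those two tubes suggest pipetting or a clumpy crash. Re-extract, vortexing the blood with zinc sulfate before adding the organic solvent.

Before committing samples, run just a blank, zero, fresh curve and low QC. If the bottom still fails, hold the low samples and try another calibrator lot, because dropping two points could put your LLOQ above real troughs.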